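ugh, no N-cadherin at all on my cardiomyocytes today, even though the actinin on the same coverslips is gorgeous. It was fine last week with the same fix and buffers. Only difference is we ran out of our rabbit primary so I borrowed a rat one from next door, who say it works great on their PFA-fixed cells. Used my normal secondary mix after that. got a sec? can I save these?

Yes, very likely. Your normal mix presumably contains anti-rabbit, which won't detect the rat primary. That antibody should still be bound, so you just need an anti-rat secondary, and next door probably has one.

- If the coverslips are mounted, remove any sealant and soak in PBS until they slide off without prying. Hardened mountant can take a few hours or overnight.
- Wash three times for five minutes and reblock for 30 minutes.
- Add anti-rat at 1:500 in your usual N-cadherin color for an hour at room temperature in the dark, then wash and remount.

If your actinin antibody is mouse, use an anti-rat that's cross-adsorbed against mouse, or you may get sarcomeres in both channels. Try one coverslip first, and look for signal where cells touch.

If it's still blank, reapply the rat primary overnight at 4°C at your neighbors' dilution, then repeat the secondary. Check that it recognizes your cells' species too, since working on theirs doesn't guarantee that. If it doesn't, keep the coverslips in PBS with 0.02% azide, dark at 4°C, and restain when your rabbit antibody arrives. They should keep for a couple of weeks.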